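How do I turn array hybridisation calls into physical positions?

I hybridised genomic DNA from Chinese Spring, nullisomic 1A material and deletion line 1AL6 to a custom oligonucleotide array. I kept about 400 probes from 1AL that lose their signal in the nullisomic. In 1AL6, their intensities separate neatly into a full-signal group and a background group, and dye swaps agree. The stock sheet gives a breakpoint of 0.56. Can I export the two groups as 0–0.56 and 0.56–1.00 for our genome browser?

Your only boundary comes from 1AL6, and that line retains some markers from the distal 0.61–1.00 bin. An array has the same blind spot as PCR here. It reports that a sequence exists somewhere in the DNA, whereas the 0.56 describes a chromosome seen under a microscope. Dye swaps and the nullisomic cannot tell you where the surviving sequence sits.

Hybridise 1AL1 (0.17) and 1AL3 (0.61) too, including probes for several well-spaced distal loci. Sort the lines by breakpoint and confirm that each shorter arm lacks everything missing from a longer one. Repeated signal in 1AL6 for probes lost from 1AL3 disqualifies 0.56 as a boundary. This behaviour is only thinly documented, and translocation is an unconfirmed explanation, so the comparison is worth making on your own seed.

Using just 1AL1 and 1AL3, export probes detected in both as 0–0.17, in 1AL3 alone as 0.17–0.61, and in neither as 0.61–1.00.

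Until then, label the full-signal group "1AL, bin unresolved". The background group is probably distal, but don't draw it as one contiguous block.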